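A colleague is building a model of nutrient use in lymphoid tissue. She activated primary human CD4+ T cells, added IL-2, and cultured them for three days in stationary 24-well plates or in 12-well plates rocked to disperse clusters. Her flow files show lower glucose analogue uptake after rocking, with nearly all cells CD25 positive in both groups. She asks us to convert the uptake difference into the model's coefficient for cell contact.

Compare activation intensity between the groups before fitting any coefficient. Reopen the files, gate all live single cells, and compute d = log2(rocked CD25 intensity / stationary CD25 intensity) per donor. Expect d below zero, because rocking can reduce both CD25 and ICAM-1 on previously activated cells supplied with IL-2. Cells can lose brightness and still count as positive. Since glucose uptake rises with activation, the proposed coefficient could give contact too much credit.

The experiment also needs repeating in one plate format, because wider wells can reduce contact without any motion. Divide a single activated batch per donor at equal volume and density. Measure both markers on division and on days two and three, and verify that rocked cells cluster less and survive equally well. Include stationary wells with an LFA-1 blocking antibody as a separate test of contact.

Support for the marker decline is slim, and findings elsewhere are mixed, so her own measurements must decide. If the markers fall, the uptake gap reflects motion, contact and activation together, and cannot enter the model as contact alone.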